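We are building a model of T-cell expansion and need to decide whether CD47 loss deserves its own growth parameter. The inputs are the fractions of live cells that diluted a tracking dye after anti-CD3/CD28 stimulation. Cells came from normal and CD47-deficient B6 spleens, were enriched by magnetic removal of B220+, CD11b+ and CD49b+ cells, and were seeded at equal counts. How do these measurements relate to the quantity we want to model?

Immature NK cells lacking all three depletion markers enter the wells and divide too. If contaminants form fraction f at harvest, the measured divided fraction is U = (1 − f)T + fC, where T and C are the divided fractions of T cells and contaminants. CD47 loss can raise both f and C, changing U with T constant. Therefore, stain both genotypes for CD3, CD4, CD8 and NK1.1 at isolation and harvest. Fit T, measured within NK1.1-negative CD4+ and CD8+ cells. The bias is of uncertain size, so compare T with U.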